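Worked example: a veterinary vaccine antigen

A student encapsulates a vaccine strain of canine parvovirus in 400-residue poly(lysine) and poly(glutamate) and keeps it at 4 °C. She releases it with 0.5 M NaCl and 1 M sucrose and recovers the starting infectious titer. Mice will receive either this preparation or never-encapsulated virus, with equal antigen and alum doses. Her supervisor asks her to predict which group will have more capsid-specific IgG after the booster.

The usual first move is to predict a tie from the matching infectivity, or an advantage from poly(lysine) acting as an adjuvant. She should instead predict less IgG from the released virus, although it was never heated. The accompanying polypeptides probably interfere, perhaps by shielding epitopes or displacing antigen from alum. Support is limited, and neither mechanism is proven. She can check by adding groups given free virus in release solution, with and without polypeptides, and comparing geometric mean IgG titers as ratios with confidence intervals.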